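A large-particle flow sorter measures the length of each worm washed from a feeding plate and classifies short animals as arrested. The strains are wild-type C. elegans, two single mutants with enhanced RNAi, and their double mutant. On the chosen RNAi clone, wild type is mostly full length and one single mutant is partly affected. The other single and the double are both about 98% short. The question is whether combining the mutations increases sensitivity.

Although length is continuous, arrest is a yes-or-no event. Suppose it occurs when effective dose sf exceeds an animal's threshold. Here s is strain sensitivity and f is the RNAi culture's share of the total bacterial volume. If log thresholds are normal with mean zero and spread σ, then

P = Φ[ln(sf)/σ],

where Φ is the standard normal cumulative distribution.

A penetrance of 98% lies about two standard deviations above the midpoint, and 10% lies about 1.3 below. Moving between them requires f = exp(−3.3σ). For an assumed σ of 0.1 to 0.2, f is about 0.7 to 0.5. Thus nearly complete arrest need not imply much spare dose, and repeated halving would put most plates beyond the transition.

A double that is k times as sensitive gains ln(k)/σ standard deviations. With σ = 0.15 and k = 1.2, a 10% baseline becomes nearly 50%. A baseline near the floor is therefore enough.

The procedure follows from these two results.

1. Equalize RNAi and vector culture densities, then mix at f = 1, 0.85, 0.75, 0.67 and 0.50.

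2. Run the more sensitive single across these, with the double if capacity permits.

3. Adopt the highest f yielding around 5–20% short animals.

4. Where adjacent mixtures straddle that range, test between them or try the double on the weaker. Use f below 0.50 only if penetrance stays high.

5. Measure the double and both singles from one plate batch, since errors in f mimic changes in s. Set length gates from each genotype's vector-only controls, and avoid heat, which can arrest synMuv B mutants. Readjust f if all strains read near either extreme.

6. Verify with a second, inherently weak clone. Inferring separate pathways also requires null alleles.

The threshold model is plausible but thinly tested. Your pilot shows whether σ really is small.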